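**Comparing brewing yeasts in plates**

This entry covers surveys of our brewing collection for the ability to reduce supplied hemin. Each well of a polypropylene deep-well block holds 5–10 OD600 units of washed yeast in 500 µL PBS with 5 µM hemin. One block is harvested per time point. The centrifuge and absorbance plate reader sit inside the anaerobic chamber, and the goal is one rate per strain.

1. Prepare fresh, oxygen-free reagents without ferricyanide, because oxidants destroy the signal. Pellet the yeast and discard the liquid.
2. **Resuspend in 600 µL of 10% pyridine in 0.2 M NaOH.** Never substitute the 40% total-heme reagent. It drives the ferrous reading upward, probably by rupturing cells, so wells handled more slowly would seem more active.
3. Centrifuge after 1–2 minutes. Only surface heme is wanted, so process no more wells than that timing allows.
4. Transfer 500 µL of clear liquid to a clean block. Add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Raising pyridine to 20% now keeps the strong stock away from cells.
5. Read 225 µL portions in a sealed, pyridine-resistant plate, taking four spectra within 15 minutes. Increases suggest leakage, and decreases suggest oxygen.
6. Add 2.5 µL of 0.5 M dithionite in 0.5 M NaOH and reread to obtain total heme.
7. Plot 100 × corrected A557 before / after against incubation time. Report the slope, because endpoints include an initial offset.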